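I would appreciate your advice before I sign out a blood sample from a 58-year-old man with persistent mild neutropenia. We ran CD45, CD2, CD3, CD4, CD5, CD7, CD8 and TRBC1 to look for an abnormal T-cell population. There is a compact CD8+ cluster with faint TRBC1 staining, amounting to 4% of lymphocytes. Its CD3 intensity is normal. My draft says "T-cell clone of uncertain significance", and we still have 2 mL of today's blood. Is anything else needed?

Restain the remaining blood with TRBC1 and TRBC2 in one tube before using the word "clone". Faint clusters appear quite often with TRBC1 alone, even in patients with no T-cell disease, and compactness does not make them clonal.

Exclude γδ cells, then outline the population using CD8 and any shift in CD2, CD5 or CD7. Keep TRBC1 out of that decision, or the argument becomes circular. Acquire 200 or more gated events and calculate the TRBC2:TRBC1 ratio. Restriction means a value above 5.7 or below 0.18, provided those limits hold in your controls. His background CD8+ cells should form two clean groups at roughly 1.8. If the signal stays faint, repeat the stain cytoplasmically.

Meanwhile, replace your draft with: "Dim TRBC1 staining is seen in 4% of lymphocytes. This may be artefactual and is indeterminate for clonality. Dual TRBC1/TRBC2 staining will follow."

If you cannot obtain the antibody, his neutropenia may warrant Vβ or TCR rearrangement testing. Restore your original wording only if a clone is demonstrated and its phenotype and the clinical picture fit.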